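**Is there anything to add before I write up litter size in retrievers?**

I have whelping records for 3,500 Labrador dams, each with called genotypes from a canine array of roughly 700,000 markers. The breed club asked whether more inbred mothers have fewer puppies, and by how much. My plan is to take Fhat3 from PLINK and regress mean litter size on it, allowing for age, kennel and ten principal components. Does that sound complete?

**Accepted answer:** I would change the predictor. Fhat3, also called F_UNI, scores homozygosity at common markers, much of which can arise by chance. If the puppies are being lost to rare recessive alleles, that chance component is measurement error, and you will give the club too reassuring a figure. Adding dams won't cure it.

Long homozygous stretches are inherited from a shared ancestor, so they also capture the rare alleles your array misses. Call runs over 1.5 Mb with `--homozyg --homozyg-kb 1500` on unpruned, unimputed genotypes. Divide each dam's summed run length by the dog autosomal length to obtain F_ROH, and put that in your regression. The length cutoff and window settings come from human arrays and need revalidating in dogs.

Your Fhat3 slope should be roughly the F_ROH slope times var(F_ROH)/var(Fhat3). The gap may be small if your dams vary widely in inbreeding, and larger if they are mostly outbred.

Not every group finds this advantage, so try both predictors in one model. If rare alleles are responsible, F_ROH should keep most of the effect.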